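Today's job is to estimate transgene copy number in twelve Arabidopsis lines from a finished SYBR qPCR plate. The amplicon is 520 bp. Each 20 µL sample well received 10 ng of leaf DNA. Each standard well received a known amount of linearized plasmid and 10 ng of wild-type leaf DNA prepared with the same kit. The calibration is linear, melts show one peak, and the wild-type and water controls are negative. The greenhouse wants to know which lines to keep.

With a product this long, I pause over whether the standards are comparable to the samples. Trouble can arise when plasmid sits almost alone in the well, amplifies less efficiently than DNA-rich unknowns, and makes their counts look too high. Here, though, every standard contains 10 ng of leaf DNA, just as the samples do. That is 0.5 ng/µL on both sides, so there are no DNA-poor standards and no reason to add carrier or repeat the plate.

I'll analyse it in the ordinary way. I fit Cq = m × log10(copies) + b to the standards, use the same threshold throughout, and calculate each unknown as 10^((Cq − b)/m). Replicates should agree and fall inside the calibrated range.

Next I divide transgene copies by the number of diploid genomes in 10 ng, using the Arabidopsis genome size. That depends on accurate DNA input, so I'll flag lines falling between whole numbers for confirmation against a single-copy reference gene. The rest can go on the greenhouse's list with their estimates.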